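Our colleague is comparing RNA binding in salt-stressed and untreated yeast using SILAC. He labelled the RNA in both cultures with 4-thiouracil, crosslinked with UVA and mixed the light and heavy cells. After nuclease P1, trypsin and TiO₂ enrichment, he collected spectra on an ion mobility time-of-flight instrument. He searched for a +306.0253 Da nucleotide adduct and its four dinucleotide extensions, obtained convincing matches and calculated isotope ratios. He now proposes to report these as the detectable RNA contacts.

That report could leave out the largest class of crosslinked peptides, along with every protein represented only by that class. His list assumes one phosphate per nucleotide, as P1 cleavage suggests. However, this preparation can yield mainly a mononucleotide with two phosphates, whose mass matches none of his entries. Isotope labelling and ion mobility do nothing to supply a missing search mass.

The essential repair is to search again with C9H12N2O11P2 (+385.9916 Da) beside C9H11N2O8P (+306.0253 Da). Both already account for H₂S loss.

He should make that run a broad pilot, retaining his SILAC settings and dinucleotides (+611.0666, +612.0506, +635.0778 and +651.0727 Da) and trying variants with additional HPO₃ (+79.9663 Da) or retained H₂S (+33.9877 Da). Extra candidates without persuasive spectra can then go, because they encourage false matches.

The adducts must be cleavable. He should try fragment remnants comprising the intact adduct, its phosphate-loss products, the base (+94.0167 Da) and nothing, then choose the combination yielding the most matches at 1% false discovery rate. Any residue should be eligible, with two or more missed cleavages allowed, since most crosslinked peptides are incompletely cut.

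Protein phosphorylation should stay out of this search. Nevertheless, a phosphopeptide with the monophosphate weighs exactly as much as the plain peptide with the diphosphate, so he needs several fragments showing unphosphorylated serine, threonine and tyrosine residues.

He should also treat a parallel aliquot with lambda phosphatase and verify, through a separate search, that ordinary phosphopeptides largely vanish. The diphosphate is expected to persist because this enzyme works poorly on nucleotides. If it vanishes too, he should suspect phosphopeptides. Persistence supports the class, while each site still depends on its spectrum.

The diphosphate's origin is unsettled and its dominance has little independent confirmation. He should therefore tabulate adduct frequencies on his instrument before recalculating the ratios.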